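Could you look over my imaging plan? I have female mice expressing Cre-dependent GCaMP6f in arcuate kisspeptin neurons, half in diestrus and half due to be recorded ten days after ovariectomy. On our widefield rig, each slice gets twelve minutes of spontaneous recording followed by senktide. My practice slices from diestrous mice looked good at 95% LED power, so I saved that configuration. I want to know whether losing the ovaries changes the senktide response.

Each pixel's value reflects illumination, the amount of indicator and the calcium bound to it, including between events. After ovariectomy, these neurons can be several times brighter at rest, even with a constitutive promoter, apparently similar indicator protein and no extra events. They also respond more strongly to senktide, so your saved configuration could clip the peaks you want to compare.

Before collecting data, try senktide on slices from both groups and look for saturated pixels. Keep a single setting if it preserves the bright peaks and resolves diestrous events. Otherwise, fix exposure and gain, and adjust the LED until baseline histograms match, starting with the 90th percentile below about 30% of camera range. Log each setting, measure delivered power, and confirm that peaks stay unsaturated and bleaching is comparable.

Report responses as (F − F0)/F0, where F0 is resting fluorescence, remembering that a higher F0 shrinks the same absolute rise. Evidence for the size of the brightness gap is limited, so let your pilot determine how far to dim.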